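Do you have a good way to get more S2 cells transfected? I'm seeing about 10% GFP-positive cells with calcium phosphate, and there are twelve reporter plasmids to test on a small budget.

I'd try linear PEI (25 or 40 kDa), which costs pennies per well. Seed log-phase cells, over 95% viable, at 1 million in 1 mL per well of a 12-well plate. Mix 1 µg DNA with 2, 3 or 5 µg PEI in 100 µL of 150 mM NaCl, wait 15 minutes and add dropwise. Score GFP at 72 hours. Results vary with subline, and some serum-free media inhibit PEI, so pilot it with one plasmid.

Alongside, retry calcium phosphate with fresh 2x HBS at pH 7.05, 7.10 and 7.15, since small pH changes strongly affect the precipitate. Wash it off after 16 to 24 hours. For either method, use low-endotoxin DNA and a strong fly promoter such as Actin 5C. CMV is weak in S2 cells, so it makes efficiency look worse than it is.

If neither helps, buy the smallest Effectene kit. It's a standard for S2 cells, and at about 0.2 µg DNA per well in 24-well plates, it will cover twelve reporters in triplicate.

You may not need more than 10%, though. That's usually plenty for dual luciferase, or for flow cytometry gated on cotransfected mCherry. If you need most cells expressing, cotransfect a puromycin or blasticidin resistance plasmid and select pools for two to three weeks.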